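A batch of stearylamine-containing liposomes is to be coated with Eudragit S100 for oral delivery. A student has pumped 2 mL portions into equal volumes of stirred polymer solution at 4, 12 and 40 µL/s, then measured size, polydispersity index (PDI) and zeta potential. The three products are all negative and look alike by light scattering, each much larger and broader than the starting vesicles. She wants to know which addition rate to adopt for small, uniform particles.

Follow the vesicles into the beaker. The first arrivals adsorb polymer and turn negative. Later ones enter positive, so they can bind either free polymer or their coated predecessors, probably forming clusters even when polymer is plentiful.

That opportunity lasts for t = volume/rate, here 500, 167 and 50 seconds. If charge reverses much sooner, every run offers similar opportunities to aggregate, and the sizes agree. Coated clusters are negative too, so zeta potential cannot expose them.

It follows that the informative test makes all vesicles arrive almost together. Prepare replicate batches at 12 µL/s, at 250 µL/s (8 seconds) and by one quick injection, always into excess polymer stirred at 1000 rpm. Adopt the rate that reproducibly gives size and PDI closest to the uncoated values, and look for clusters by electron microscopy. Dismiss rate only if even injection brings no improvement. The evidence rests on one formulation, so the gain must be measured.

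If aggregation remains, try both lower and higher polymer concentrations. Too little causes clumping, but more can also enlarge particles.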